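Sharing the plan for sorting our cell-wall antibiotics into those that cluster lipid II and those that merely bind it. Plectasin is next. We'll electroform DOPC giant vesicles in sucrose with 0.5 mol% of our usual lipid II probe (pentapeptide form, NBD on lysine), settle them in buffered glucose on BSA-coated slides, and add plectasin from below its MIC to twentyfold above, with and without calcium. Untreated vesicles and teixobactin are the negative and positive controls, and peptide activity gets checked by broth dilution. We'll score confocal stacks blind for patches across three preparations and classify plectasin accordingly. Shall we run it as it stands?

The property of interest is clustering of natural lipid II, whereas the score is visible patching of a lysine-modified analogue. Calcium dependence is covered, blind scoring across preparations limits selection, and untreated vesicles reveal spontaneous patches. An MIC translates imperfectly to vesicles, but the concentration range gives reasonable room for that.

What remains is whether plectasin treats the probe as it treats the natural lipid. Teixobactin grips the pyrophosphate and first sugar and is largely indifferent to the stem peptide, so it should tolerate NBD on lysine. Plectasin also binds the pyrophosphate, but it is a folded defensin whose contacts extend to the stem peptide, around the glutamate next to that lysine. Attaching NBD removes a positive charge and adds a group that favours the membrane interface. This could weaken binding, or leave binding intact while obstructing the packing of neighbouring complexes.

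Neither control would expose such interference. Teixobactin would still form patches, and broth dilution would confirm activity against bacteria carrying unmodified lipid II. Uniform vesicles would then place plectasin among the simple binders even if it assembles on its real target. Assemblies too small for confocal resolution would produce the same mistake.

A false negative is thus a substantial risk, although interference by the label is an inference and far from certain. The plan should not be the sole basis for classification. One addition is warranted, which is to examine plectasin by atomic force microscopy on supported bilayers containing unlabelled lipid II, alongside the NBD version, with and without calcium. Confocal patches would support clustering, but their absence should leave plectasin unclassified until that comparison is made.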